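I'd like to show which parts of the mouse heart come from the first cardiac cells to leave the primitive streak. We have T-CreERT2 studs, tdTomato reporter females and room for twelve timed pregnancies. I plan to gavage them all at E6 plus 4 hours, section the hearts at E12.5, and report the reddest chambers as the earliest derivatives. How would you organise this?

Spread those pregnancies across dose times, from your planned time to E7 plus 11 hours, including E7 plus 7 hours. Within each heart, compare the labelled fraction of each chamber's myocardium. The chambers that lose label first as dosing gets later are the earliest derivatives.

Your reddest chambers would probably be late derivatives. Tamoxifen works for at least a day while T strengthens, so later cells can label roughly threefold better. Dosing a day sooner just makes labelling sparse. To mark early cells directly, use Foxa2-CreERT2, which labels ventricles modestly and spares atria, though not outflow tract.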